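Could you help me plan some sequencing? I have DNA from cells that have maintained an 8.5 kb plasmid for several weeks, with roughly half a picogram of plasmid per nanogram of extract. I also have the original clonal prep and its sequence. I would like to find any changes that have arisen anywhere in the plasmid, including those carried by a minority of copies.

The standard choice would be long PCR with back-to-back primers pointing outward. That replaces about 50 bases of every product with oligo sequence, so any changes there would disappear.

Turn the primers toward each other and use PrimeSTAR GXL. Although this looks like a recipe for nothing but a tiny amplicon, you also get a product that travels the whole plasmid and crosses the primer region again, at only a small cost in efficiency. Each binding site is then present internally as well as at an end.

1. Choose non-overlapping sites in unique sequence, with the 5′ ends about 130 bp apart and roughly 85 bp between the 3′ ends.
2. Set up 10 µL reactions containing GXL buffer, 0.25 U polymerase, 200 µM dNTPs, 0.25 µM of each primer and 1-2 ng of extract. Amplify similarly dilute clonal plasmid alongside, and include an outward pair as an amplification control.
3. Denature at 98°C for 30 seconds. Cycle 30 times through 98°C for 10 seconds, 60°C for 15 seconds and 68°C for 2 minutes.
4. Look for two bands on 0.7% agarose and purify the one near 8.6 kb. If it is faint, titrate the input and extend for longer.
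5. Sequence it, assemble de novo, trim the terminal oligos and merge the duplicated ends. Call each primer site only from reads that run past that primer's 5′ end, because those come from the internal copy.
6. Map the reads back, and inspect sudden depth changes outside the overlap for deletions.
7. Set your variant threshold from the clonal sample. A 0.5% cutoff using bases above Q30 is reasonable if its errors stay below 0.3%.

Detection of mismatches beneath the primers has not been demonstrated directly, and the small amplicon could conceivably pass oligo sequence into internal copies. Verify any mixed call there using primers outside that region.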